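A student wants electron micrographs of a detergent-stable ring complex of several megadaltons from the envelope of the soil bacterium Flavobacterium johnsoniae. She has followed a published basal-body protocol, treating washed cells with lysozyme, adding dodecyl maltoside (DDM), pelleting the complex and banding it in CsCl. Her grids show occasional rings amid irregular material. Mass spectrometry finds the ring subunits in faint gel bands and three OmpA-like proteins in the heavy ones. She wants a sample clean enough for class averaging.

**1. Why would small proteins accompany such a large complex?**

OmpA-like proteins bind peptidoglycan. Lysozyme may reach only part of the wall in intact cells, leaving fragments that tie these proteins into large particles. These escape clarification, then pellet and band with the rings, so another gradient is unlikely to help.

**2. What should she change?**

She should digest the wall once it is exposed and concentrated. After lysing in 1% DDM and clarifying, she pellets at 140,000 × g for 40 minutes. She resuspends in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme, and incubates for 15 minutes at 37 °C. A second high-speed spin should leave the freed proteins in the supernatant, and the pellet goes onto CsCl.

**3. How can she tell whether it worked?**

Ring subunits should dominate the gel, with their identities confirmed by mass spectrometry. The wall fragments are inferred and the evidence is qualitative, so she should try both orders on one divided culture.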